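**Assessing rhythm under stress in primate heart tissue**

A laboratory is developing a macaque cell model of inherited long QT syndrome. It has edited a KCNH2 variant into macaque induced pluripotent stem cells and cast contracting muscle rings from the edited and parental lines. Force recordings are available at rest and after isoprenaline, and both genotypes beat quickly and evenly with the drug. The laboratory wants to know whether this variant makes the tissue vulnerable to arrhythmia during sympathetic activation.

Answering this question requires neurons that carry the variant. KCNH2 also functions in sympathetic neurons, and variants can make them hyperactive. Bath isoprenaline bypasses their firing, local release and co-transmitters, so it can steady a tissue that nerve activity would destabilize.

Fuse a day-40 sympathetic organoid to each four-week ring and culture them together for six weeks. Prepare all-parental tissues, all-variant tissues, and parental muscle with variant neurons. The last combination isolates the neuronal contribution.

Record a baseline, add 100 nM atropine to block the muscarinic effects of cholinergic neurons, and apply 30 µM nicotine while recording. Analyze the first 30 seconds, because the response can fade. Compare the standard deviation of interbeat intervals with baseline and between groups, inspecting traces to separate extra beats from smooth acceleration. Irregularity that survives 1 µM propranolol may still be neuronal.

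The supporting evidence is limited to a few variants in human cells. In macaque tissue, first confirm that nicotine accelerates innervated controls, and check for direct effects in neuron-free rings.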